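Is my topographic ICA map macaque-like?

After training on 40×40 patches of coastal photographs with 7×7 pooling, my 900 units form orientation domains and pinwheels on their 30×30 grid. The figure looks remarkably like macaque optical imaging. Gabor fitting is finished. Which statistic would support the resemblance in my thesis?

The coordinates matter more than the statistic. Move every unit to its fitted center in the 40×40 patch and color it by orientation modulo 180°, without smoothing. Omit fits with mean absolute error above 12.5% of the filter's range.

You will probably see salt-and-pepper. Macaque cortex is smoothly retinotopic, whereas your grid has only local positional order, allowing unrelated domains to pile up over the same pixels.

To quantify this, divide orientations into K equal ranges for K = 4, 5 and 6. Histogram each range's M centers into B ≈ M equal bins. With p as each bin's fraction, compute D = Σ p log(pB), counting empty bins as zero. Find its percentile among 10,000 uniform random placements of M points in that region.

A middling D means no detectable domains, and the bottom 5% means unusually even spreading. Both argue against macaque-like organization. A high D could merely reflect crowded centers, so check it by permuting orientations.

The evidence for expecting failure comes from limited imagery, so test your own run, and verify that you can detect planted domains with realistic scatter.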